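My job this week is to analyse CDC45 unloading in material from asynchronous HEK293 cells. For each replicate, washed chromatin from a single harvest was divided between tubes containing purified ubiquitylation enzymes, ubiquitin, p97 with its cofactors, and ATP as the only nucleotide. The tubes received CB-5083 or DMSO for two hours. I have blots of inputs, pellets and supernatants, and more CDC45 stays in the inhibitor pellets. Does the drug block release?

I would hesitate if living cells had spent hours in this inhibitor. They can apparently stall throughout the cycle while keeping an ordinary DNA profile, and their unfinished forks retain CDC45. In that setting I would label with EdU before dosing and follow the labelled cells' DNA content.

Here the drug first met the material after the chromatin had been isolated and divided. Both tubes began with the same replisomes, and neither contains cycling cells or the nucleotides needed to extend DNA. The inhibitor cannot have created a difference in progression, so there is nothing for a chase to measure.

I'll do the usual paired analysis. After checking that the bands are within the linear range, I'll normalise pellet CDC45 to histone H3 and express it relative to input. I'll check that CDC45 lost from the DMSO pellet appears in the supernatant, then compare drug with DMSO within each harvest.

If the inhibitor consistently leaves more in the pellet and less in solution, I'll report that it blocks CDC45 release in this reaction.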